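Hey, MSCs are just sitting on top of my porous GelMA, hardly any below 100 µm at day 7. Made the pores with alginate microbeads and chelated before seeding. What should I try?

Try packing the beads more tightly, because your pores probably aren't connected. Beads that don't touch leave sealed cavities, and MSCs cross intact GelMA slowly.

First, put cell-sized fluorescent beads (10 to 20 µm) on an intact gel and on one with its top sliced off, then section both. Entry into neither suggests closed or blocked pores, entry only through the cut face means a skin, and entry into both points to seeding.

1. For closed pores, pack 150 to 300 µm alginate beads to about 60 to 70% by volume. Spin them down in warm GelMA and remove the excess before curing.
2. If there's a skin, trim it off and seed the cut face.
3. For leftover alginate, wash 1 mm thick gels for 48 hours at 37 °C in 50 mM citrate or EDTA with agitation and several changes. Rinse thoroughly before adding medium, whose calcium can regel any residue. Chelation only removes calcium, so long chains, even low-viscosity grades, can stay trapped in GelMA. This varies between labs, so check the gel's center using fluorescein-labeled alginate. If signal persists, shorten the chains before making beads: stir 2% alginate, covered, at 80 °C for three days, dialyze (3.5 kDa cutoff) and freeze-dry.
4. To improve seeding, blot the gel, add a small drop of concentrated cells so it wicks in, and allow 1 to 2 hours for attachment before topping up.

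Check cell depth on a cut cross-section too, since confocal signal can fade by 100 µm in porous gels and hide deeper cells.

If they still won't enter, mix the MSCs into about 5% GelMA with gelatin microbeads, which melt out at 37 °C without a chelator.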